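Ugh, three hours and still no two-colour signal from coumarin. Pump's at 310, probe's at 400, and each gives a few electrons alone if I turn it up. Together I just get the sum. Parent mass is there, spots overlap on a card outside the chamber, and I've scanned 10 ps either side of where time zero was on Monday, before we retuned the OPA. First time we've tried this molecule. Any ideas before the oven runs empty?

My bet is that retuning moved time zero outside your scan. Cool the oven now to save sample, then try these in order:

1. Find coarse timing with a fast photodiode, then refine it by difference-frequency mixing in BBO. Allow for the chamber window, which delays 310 more than 400.
2. Check overlap at the actual focus by picking off both beams before the window and sending them through a pinhole at the equivalent distance.
3. Optimise on a volatile molecule that has worked at these wavelengths, scanning ±100 ps or more.
4. Return to coumarin, watching the parent ion. One photon of each gives only 7.1 eV, below unsubstituted coumarin's ionisation energy, so keep the pump weak and raise the probe to drive two-photon ionisation. Use steps of 50 fs or less, since the signal may be brief.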